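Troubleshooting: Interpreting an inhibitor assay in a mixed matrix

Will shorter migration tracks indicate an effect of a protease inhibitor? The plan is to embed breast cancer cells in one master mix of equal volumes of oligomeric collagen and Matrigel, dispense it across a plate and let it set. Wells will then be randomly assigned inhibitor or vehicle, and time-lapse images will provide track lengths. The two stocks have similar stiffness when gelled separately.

**Assessment:** Mixing can confound comparisons between different matrix ratios, because dilute oligomeric collagen blended with 50% or 75% Matrigel is softer than collagen alone, even when the stocks match. Here, every well comes from one master mix. Any softening, whatever causes it, is shared by both arms from the outset.

**Action:** No stiffness matching across ratios is needed. Gel all wells alike, randomise treatment and compare track lengths across replicate wells as usual. Read a reproducible difference as the inhibitor's effect in this matrix.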